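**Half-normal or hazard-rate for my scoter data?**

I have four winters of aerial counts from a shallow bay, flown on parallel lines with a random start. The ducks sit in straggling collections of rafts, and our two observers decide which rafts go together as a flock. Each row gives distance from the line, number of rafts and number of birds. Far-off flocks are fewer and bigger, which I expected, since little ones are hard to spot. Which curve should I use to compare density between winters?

First add up the rafts and the birds in equal-width distance bins, and plot those sums, both pooled and for each winter. You may not need either curve.

Your observers could be calling nearby rafts several flocks, especially when the plane passes between them, and merging distant rafts into one. That produces your pattern without distance costing you a single duck. Either curve could fit nicely and still add birds that don't exist, even with flock size as a covariate. The sums tell the explanations apart, because merging preserves birds and overlooking loses them.

If the sums hold steady, treat that range as a strip. Density is the birds within it divided by (2 × half-width × distance flown). Resample transects for intervals and to see whether a few enormous flocks are propping up the outer bins. Try a tighter strip too, which should agree.

If the sums drop, bring the boundary in or model detection of single rafts, with raft size as a covariate.

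Call the result an index, since diving birds go unseen at every distance.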